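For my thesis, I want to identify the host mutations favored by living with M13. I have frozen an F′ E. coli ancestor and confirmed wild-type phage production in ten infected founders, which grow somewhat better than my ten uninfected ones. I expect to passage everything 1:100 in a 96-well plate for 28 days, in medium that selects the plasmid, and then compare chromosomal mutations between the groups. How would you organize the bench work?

Your comparison depends on the infected lines staying infected for the whole month, and straightforward passaging may leave only a minority that do. Neither better initial growth nor selection for the receptor plasmid secures the phage. The probable reason is that long-infected cells hold fewer phage genomes and sometimes divide without passing them on. You could end up sequencing hosts that spent weeks without M13.

**Prepare new hosts nightly.** Grow the uninfected ancestor in your usual medium, returning to the frozen vial each time so that it stays ancestral.

**Include them in every passage.** This is the essential change. Dilute the overnight a hundredfold, then pipette 2 µl of it and 2 µl of yesterday's unfiltered culture into 196 µl of medium. Do this for all twenty lines, or gene flow will differ between your groups.

**Verify the proportion.** Multiply volume by density to obtain the number of ancestral cells, A, and evolving cells, E. Aim for A/(A + E) near 0.01. If the ancestral overnight is half as dense as your lines, for instance, dilute it 1:50. A 50% supplement can also keep the phage, but replacing half the population daily would hold back the mutations you want to find. Nobody knows the minimum that works, so test smaller fractions before relying on them.

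**Look for the phage itself.** On days 5, 10, 15, 20, 25 and 28, remove cells from a sample of each line by filtration. Drop 2 µl onto 0.7% top agar containing the ancestor. Include the uninfected lines, because phage can stray between wells. Growth curves are no substitute, since a line can remain fast after production stops.

**Interpret the checks before sequencing.** A positive spot means that the population makes phage, though not necessarily in every cell. After a negative spot, use PCR to look for defective or integrated phage genomes. Record when each loss was detected, and analyze those lines separately.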